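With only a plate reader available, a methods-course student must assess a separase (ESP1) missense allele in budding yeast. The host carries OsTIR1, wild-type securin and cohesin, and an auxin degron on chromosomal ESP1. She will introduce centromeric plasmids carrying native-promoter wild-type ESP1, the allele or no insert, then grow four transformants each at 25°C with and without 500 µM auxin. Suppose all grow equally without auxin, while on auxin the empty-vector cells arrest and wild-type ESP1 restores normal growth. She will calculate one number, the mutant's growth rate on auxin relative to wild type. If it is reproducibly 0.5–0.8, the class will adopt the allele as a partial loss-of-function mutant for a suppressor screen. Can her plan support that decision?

A partial loss-of-function allele should support normal growth while chromosomal Esp1 is present and slower growth once it is degraded. The question is whether a fully functional or dead allele could give the same result.

A dead allele might appear partly active if the degron left enough Esp1 to sustain division, but the empty-vector cells arrest. A functional allele might appear weak because of auxin toxicity or inadequate plasmid expression, but wild-type ESP1 restores normal growth from the same vector and promoter at the same dose. Centromeric copy number varies, and an individual transformant can carry a stray mutation, yet neither should produce a consistent deficit across four transformants that grow normally without auxin. That normal growth also argues against a dominant toxic effect large enough to explain the result.

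The readout deserves thought, because optical density measures biomass, and cells lacking separase can keep enlarging after a failed division. However, that would tend to hide a defect, and the empty-vector arrest shows that the assay registers failure. A reduced rate could reflect either slower cycles or the death of some progeny, just as the protein could be either unstable or catalytically weak. The plate reader cannot separate these possibilities, but all are compatible with partial loss of function. With securin and cohesin both wild type, the allele is also being tested against its normal regulator and substrate.

Finally, the number suits its purpose. A suppressor screen needs a reproducible growth deficit that can be relieved, and a relative rate of 0.5–0.8 amounts to a fourfold to roughly thirtyfold shortfall over ten wild-type doublings.

Her controls answer the plausible alternatives, so a reproducible result in that range would support adopting the allele. She should proceed as planned.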